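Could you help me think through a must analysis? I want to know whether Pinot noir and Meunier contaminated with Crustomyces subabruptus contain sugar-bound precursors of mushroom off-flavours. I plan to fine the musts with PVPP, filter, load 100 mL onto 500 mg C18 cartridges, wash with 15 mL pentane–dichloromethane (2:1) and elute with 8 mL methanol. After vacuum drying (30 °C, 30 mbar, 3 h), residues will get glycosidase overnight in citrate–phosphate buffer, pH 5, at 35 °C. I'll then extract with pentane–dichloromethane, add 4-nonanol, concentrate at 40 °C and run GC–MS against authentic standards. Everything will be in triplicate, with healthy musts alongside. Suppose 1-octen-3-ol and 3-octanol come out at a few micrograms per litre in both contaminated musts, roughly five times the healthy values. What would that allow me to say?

If I imagine this conclusion turning out wrong despite tidy controls, the likeliest culprit is free alcohol carried through from the must. Contaminated musts probably contain more free 1-octen-3-ol and 3-octanol, and C18 retains both, so carryover would track contamination and the healthy comparison would not expose it.

How much could get through? A few micrograms per litre means a few hundred nanograms per cartridge. If the free level were, say, 100 micrograms per litre, several percent would have to survive. But 15 mL of pentane–dichloromethane is roughly twenty bed volumes of a solvent that readily removes these alcohols while leaving polar glycosides behind. Whatever remains then faces three hours of vacuum drying, where traces of volatile C8 alcohols are largely lost. Provided the cartridge is drained of water before the wash and the residue reaches dryness, I would expect carryover to be well below your signal.

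Could the procedure create the compounds instead? Background from the enzyme or solvents would appear equally in healthy samples, so it cannot explain a fivefold difference. Oxidation of fungal lipids could give 1-octen-3-ol, but the organic wash should remove much of that material, and simple oxidation is a poor explanation for a parallel rise in saturated 3-octanol. A portion incubated without enzyme would cheaply document both points, though I expect it to show little.

I would say that both contaminated musts contain glycosidase-releasable precursors of 1-octen-3-ol and 3-octanol, most likely glycosides, at about five times the healthy level. They represent a potential reservoir of mushroom off-flavour. The concentrations are amounts released and recovered, since 4-nonanol goes in after the earlier losses. The result does not identify the sugars, show whether the grape or the fungus attached them, or establish that enough would be released in wine to be smelled.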